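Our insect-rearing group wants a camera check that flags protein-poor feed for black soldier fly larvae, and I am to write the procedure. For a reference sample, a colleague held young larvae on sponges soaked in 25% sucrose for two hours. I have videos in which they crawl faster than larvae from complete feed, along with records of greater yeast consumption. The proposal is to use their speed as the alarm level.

Larvae on strong sugar can run short of water and protein together, and each shortage can drive a different behavior. Fruit fly larvae drink about twice as much after 90 minutes on 20% sucrose, and plain water resets their crawling. Our sponges are stronger still, at 250/342, or 0.73 M. Despite the yeast records, I could be calibrating a thirst alarm.

I do not know whether soldier flies react this way, so I will repeat the treatment and transfer half to water-soaked sponges for 15 minutes. After equally brief rinses, I will film them, the half left on sugar, and fed larvae. If water restores normal speed, this reference is unsuitable for a protein alarm.

I will also compare drinking and speed with larvae starved on wet sponges, since general hunger could trigger the camera too. To test the appetite itself, I will see whether complete feed containing 25% sucrose keeps yeast consumption normal. If it does, yeast intake is the better candidate for our check. I will keep exposures short, because prolonged time on strong sugar may kill larvae.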